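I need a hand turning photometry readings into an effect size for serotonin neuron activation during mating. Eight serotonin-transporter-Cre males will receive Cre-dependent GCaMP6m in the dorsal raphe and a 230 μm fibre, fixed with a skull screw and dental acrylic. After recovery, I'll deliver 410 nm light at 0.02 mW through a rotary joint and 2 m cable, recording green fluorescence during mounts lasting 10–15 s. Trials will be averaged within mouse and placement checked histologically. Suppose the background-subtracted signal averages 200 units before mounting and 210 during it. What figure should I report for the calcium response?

Let's start with the arithmetic: (210 − 200)/200 gives 5%. Now we follow a GCaMP6m molecule through a mount. If its neuron fires faster, calcium rises and binds, and the molecule becomes much brighter under 470–490 nm excitation. But we are giving it 410 nm, close to its isosbestic point, where bound and unbound forms fluoresce about equally. Even strong activation would produce little change, or a slight dip.

What else does it experience over those 10–15 seconds? The mouse thrusts, the brain may shift, and the cable bends and turns the joint. Blood volume also changes, and haemoglobin absorbs strongly near 410 nm. These effects can plausibly move the signal by a few percent, which is all we have to explain. Because they recur with each mount, averaging preserves them, and correct fibre placement doesn't exclude them.

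So we have no calcium effect size to report. We can describe a 5% rise in 410 nm fluorescence, probably from movement or other calcium-independent changes, which neither shows nor rules out activation. We should record with about 470 nm excitation, interleave 410 nm as the reference, and calculate the corrected ΔF/F against the pre-mount baseline for each mouse.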